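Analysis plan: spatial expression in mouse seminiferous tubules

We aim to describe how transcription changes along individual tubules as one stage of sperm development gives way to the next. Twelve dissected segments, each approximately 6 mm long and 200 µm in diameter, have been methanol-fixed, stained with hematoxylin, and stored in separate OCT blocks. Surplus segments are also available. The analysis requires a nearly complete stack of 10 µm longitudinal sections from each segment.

Standard practice would be to mount each block and square its face to the blade. That orients the block but leaves any slope or curve of the tubule uncorrected. The number of full-length sections is approximately (d − L tan θ)/t, where d is diameter, L is length, θ is tilt and t is section thickness. A level segment would supply 20. One degree would cost about half, and two degrees would cost all of them.

We will therefore transfer each tubule onto a surface cut by the blade itself.

1. We will freeze plain OCT on the chuck and section it until a complete, flat face extends beyond the tubule's dimensions.
2. We will lock the head angle and mark the chuck's rotation, preserving both so that this face stays parallel to the cut.
3. Guided by the stain, we will recover the tubule while cold and remove as much old OCT as possible, since remnants underneath would tilt it again.
4. We will place its entire length against the bed, softening a bowed segment only until it settles.
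5. We will add a little chilled OCT and freeze it at once, keeping the bed solid.
6. We will retract the head, return the chuck to its mark, allow thermal equilibration, and collect from the first visible tissue. Sections will be placed without overlapping OCT to protect attachment.

Orientation will be accepted if both ends emerge within a few sections. A short, migrating profile will be recorded as tilt, and disconnected islands as probable bowing.

Support for this procedure is limited and comes from other fixed tissue. Before using study samples, we will rehearse on surplus segments and compare RNA integrity numbers with and without transfer, pooling sections from two or three segments per extraction.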